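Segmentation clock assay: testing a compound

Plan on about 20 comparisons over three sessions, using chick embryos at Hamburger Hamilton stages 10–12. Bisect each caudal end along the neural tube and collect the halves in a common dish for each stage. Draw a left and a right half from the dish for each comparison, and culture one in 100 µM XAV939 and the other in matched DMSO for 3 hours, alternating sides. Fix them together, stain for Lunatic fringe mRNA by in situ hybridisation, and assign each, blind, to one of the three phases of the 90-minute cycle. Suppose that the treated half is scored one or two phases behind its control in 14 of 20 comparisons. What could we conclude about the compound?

The common dish loses track of which halves came from the same embryo. This assay works because an embryo's left and right sides oscillate in step, so one tells us where the other would have been without treatment. Embryos at the same stage are not synchronised within the 90-minute cycle, and most pairs drawn from the dish will come from different embryos.

That is enough to explain the result. With three phases on a repeating cycle, "one or two phases behind" covers every possible mismatch, since two behind looks the same as one ahead. If the phases are roughly equally common, unrelated halves will differ about two-thirds of the time, or roughly 13 of 20 comparisons, with no drug at all. Occasional reunions of true partners would lower that somewhat, but 14 remains compatible with chance. Any drift from cutting, solvent or left–right variation should be minor by comparison, as true partners normally stay in step over a few hours. Blind scoring and alternating sides cannot restore the pairing.

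We could therefore conclude nothing about whether XAV939 alters the clock.

Change the plan so that each embryo's halves go straight into labelled, paired wells, one with XAV939 and one with matched DMSO. Include some pairs with DMSO on both sides to measure background mismatch, and record new somite boundaries to help distinguish a delay from an advance. A consistent lag above that background would support a slower clock.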